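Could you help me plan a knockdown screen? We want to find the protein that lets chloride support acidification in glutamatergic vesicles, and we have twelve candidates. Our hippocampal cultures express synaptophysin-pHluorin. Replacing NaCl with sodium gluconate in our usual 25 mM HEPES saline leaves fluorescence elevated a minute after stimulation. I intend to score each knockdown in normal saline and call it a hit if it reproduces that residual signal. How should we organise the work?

Validate the hit criterion first, because a real hit could recover completely. In low chloride, the buffer captured during endocytosis influences where acidification stops. Your residual signal may therefore require gluconate and high HEPES together, even though the control had identical HEPES.

1. In untreated cultures, cross three anions (chloride, gluconate and non-buffering methanesulfonate) with 5 and 25 mM HEPES. Exclude boutons labelled by a luminal VGAT antibody.
2. Normalise to the end of the train and fit the residual level. If lowering HEPES or using methanesulfonate abolishes it, drop it as your criterion.
3. In each solution, quench surface fluorescence with MES saline at pH 5.25 as stimulation ends. Image at about 5 Hz and fit the protected signal's decay. Controls should have a time constant near 5 seconds at room temperature.
4. If both substitutes slow that decay at both HEPES levels, screen the twelve candidates for slowing against a non-targeting control.

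The evidence for this pattern is narrow, so let your pilot confirm it before you commit cultures to the screen.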